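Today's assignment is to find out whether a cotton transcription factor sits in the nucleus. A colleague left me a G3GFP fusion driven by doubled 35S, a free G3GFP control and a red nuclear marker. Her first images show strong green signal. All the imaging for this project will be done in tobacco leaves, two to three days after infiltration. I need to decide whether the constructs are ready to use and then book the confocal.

G3GFP gives me a moment's pause. When stable cotton lines regenerate, it can be bright as callus and pale as embryos, even though sfGFP and Clover keep shining under that same promoter. If I needed embryo images, I would change the tag and validate it after differentiation.

But my experiment begins and ends in infiltrated tobacco leaves. Nothing passes through somatic embryogenesis, and the fusion is already bright in the very tissue I will measure. Recloning would gain me nothing, so I will use what I have.

I will infiltrate the fusion with the nuclear marker on several plants, with free G3GFP and empty vector in separate patches. Single-color patches will reveal any bleed-through. After two to three days I will scan green and red sequentially, below saturation, and see whether the fusion concentrates where the marker does. Free GFP enters nuclei as well as filling the cytoplasm, so I will compare nuclear enrichment against that control. I can book the microscope now.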